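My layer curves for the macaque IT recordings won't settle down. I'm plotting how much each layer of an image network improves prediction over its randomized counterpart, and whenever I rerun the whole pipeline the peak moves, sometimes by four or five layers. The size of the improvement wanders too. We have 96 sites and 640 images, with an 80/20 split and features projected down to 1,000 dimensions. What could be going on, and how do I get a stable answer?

My best bet is that each rerun redraws the split, the projection and the random network, and you are taking the maximum of a fairly flat curve. With only 128 test images, small fluctuations can easily move the peak several layers.

The split is the likeliest source. Replace it with five repeats of tenfold cross-validation, using identical folds for every layer and both networks. Next is the randomized network, which is only one draw, so average the scores from five to ten initializations. Random projection adds further noise, and with 640 images you can drop it and run kernel ridge cheaply on the full features. Tune the penalty for each layer within the training folds.

To tell these apart, cache the activations and vary one seed at a time, about ten times each. Plot trained and random scores separately to see which moves. If you normalize by noise ceilings, check for unreliable sites, since tiny denominators can swing the mean.

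Then bootstrap the held-out predictions over images, using the same resamples for all models, to get intervals on the improvement and peak location. If several layers remain indistinguishable, report a plateau or compare early, middle and late blocks. Show the trained curve too, because the difference can peak simply where the random network gets worse.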